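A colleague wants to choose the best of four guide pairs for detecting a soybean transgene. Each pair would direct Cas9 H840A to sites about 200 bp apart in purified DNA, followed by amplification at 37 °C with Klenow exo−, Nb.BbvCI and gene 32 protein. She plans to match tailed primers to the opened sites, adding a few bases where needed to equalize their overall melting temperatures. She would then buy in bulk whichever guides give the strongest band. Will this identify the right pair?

A strong band arises only when Cas9 opens both sites and the primers then sustain exponential copying. That second requirement depends on each primer's 3′ overhang, which reaches beyond the exposed flap into the duplex between the sites. Overhangs with their own predicted melting temperature above 50 °C support amplification, while weaker or absent ones fail.

Her few added bases will not meet that requirement, and matching the overall melting temperatures does nothing to ensure it. Excellent guides could give empty lanes and be discarded because of their primers.

She should redesign all eight primers before comparing guides. Each can keep its 5′ nicking-site tail and flap-binding segment, but the overhang must be scored separately and lengthened until it exceeds 50 °C. About 15–25 bases is a fair estimate.

She can then give every pair 15 minutes of Cas9 preincubation and 90 minutes of amplification, with 50 nM of each primer and 8 µM gene 32 protein. She should buy the guides giving the strongest correctly sized band that is absent from their no-Cas9 and no-template controls.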